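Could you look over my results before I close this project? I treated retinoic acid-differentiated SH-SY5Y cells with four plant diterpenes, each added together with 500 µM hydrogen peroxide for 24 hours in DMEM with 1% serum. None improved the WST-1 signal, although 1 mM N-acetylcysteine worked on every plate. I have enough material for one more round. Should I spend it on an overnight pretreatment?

Change the medium first, because DMEM with 1% serum can hide protection that needs no pretreatment. One day before dosing, move cells into serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and antibiotics. Keep DMEM plates alongside, titrate peroxide in each to matched injury, and add compounds with peroxide as before. N-acetylcysteine works in both media, so it cannot validate your negatives. The evidence rests on one laboratory and one compound, carnosic acid, so include that at 5 µM to check the effect in your hands.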